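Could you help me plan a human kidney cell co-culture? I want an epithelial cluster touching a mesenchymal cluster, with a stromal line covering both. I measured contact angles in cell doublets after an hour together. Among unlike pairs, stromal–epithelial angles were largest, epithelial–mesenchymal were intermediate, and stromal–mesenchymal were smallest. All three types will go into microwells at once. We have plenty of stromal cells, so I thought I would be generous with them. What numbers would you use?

Contact angles rank adhesion, but the same ranking can give different arrangements at different cell numbers. Your stroma binds epithelium more strongly than mesenchyme does, so plentiful stroma could wrap the epithelium first and exclude mesenchyme. Fix the other two numbers and titrate stroma upward from too few cells to cover the epithelial cluster. Stain all three types on days 1 and 3. Choose a dose that preserves epithelial–mesenchymal contact and eventually covers both. This reasoning comes from mouse stem cells, where labs report mixed results, so check that it holds in yours.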